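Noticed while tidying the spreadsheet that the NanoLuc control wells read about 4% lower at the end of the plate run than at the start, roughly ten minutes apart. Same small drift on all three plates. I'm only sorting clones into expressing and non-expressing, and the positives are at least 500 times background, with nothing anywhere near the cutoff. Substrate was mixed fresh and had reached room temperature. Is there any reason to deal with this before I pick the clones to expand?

No, go ahead and pick your clones. A 4% drift can't change any calls when the positives are at least 500 times background and nothing is near the cutoff.

It looks like ordinary signal decay. The standard NanoLuc glow reagent has a half-life of roughly two hours, which predicts a loss of about 5 to 6% in ten minutes, close to what you saw on all three plates. There's no need to correct or rerun anything.

Expand a few more positives than you need and freeze an early vial of each, since some clones lose expression with passage.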